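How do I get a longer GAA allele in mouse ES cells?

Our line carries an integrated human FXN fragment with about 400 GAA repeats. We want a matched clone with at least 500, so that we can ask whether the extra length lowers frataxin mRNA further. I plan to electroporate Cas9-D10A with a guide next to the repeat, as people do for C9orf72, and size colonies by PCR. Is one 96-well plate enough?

Best answer: Change the enzyme before worrying about plates, and use wild-type Cas9. Although D10A lengthens the C9orf72 repeat, an adjacent nick gives no detectable expansions at a 400-copy FXN tract in mouse ES cells. One adjacent double-strand break adds roughly 100–240 repeats in a few percent of clones. It won't collapse your tract, as about nine clones in ten keep their length.

Choose one guide that cuts 13 bp downstream. Precomplex 122 pmol of Cas9 with 230 pmol of guide RNA and electroporate two million cells. Move them from feeders to gelatin on day two and pick on day ten. Run PCR across the repeat beside parental DNA, confirm longer products with long reads, and sequence the flanks for indels. A blank lane doesn't count as an expansion.

Results differ between labs, so check the yield first with about 96 clones each from mock, wild-type and D10A treatments, using the same guide for both enzymes. One plate can miss an event this rare, so budget for up to about 300 cut clones.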